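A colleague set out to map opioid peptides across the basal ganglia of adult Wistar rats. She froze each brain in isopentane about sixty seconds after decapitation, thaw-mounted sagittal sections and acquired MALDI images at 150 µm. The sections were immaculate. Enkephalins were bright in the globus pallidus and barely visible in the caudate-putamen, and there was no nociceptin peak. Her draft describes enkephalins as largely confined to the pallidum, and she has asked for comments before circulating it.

The draft's conclusion is not supported, because degradation after death can produce this very picture. In snap-frozen brain, enkephalins can fade almost completely from the caudate-putamen while staying visible in the globus pallidus, and nociceptin can drop below detection. Her dissection was quick, but cold does not destroy peptidases. They cut until the tissue is solid and probably cut again during mounting and preparation.

She should collect new brains and inactivate the enzymes with heat before freezing. A conductive heat stabilizer must already be at 95 °C when the rat is decapitated. The entire fresh brain goes into the holder, which is evacuated so that heat transfers well. She should select the structure-preserving setting for fresh tissue and start it at a fixed time, at most a minute after decapitation. Cycle length depends on thickness, and she must let the instrument finish so that deep structures are treated. The brain is then frozen and held at −80 °C. Root-mean-square normalization will do for the resulting spectra.

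Many intact peptides should come out around two to six times stronger, and nociceptin should become detectable. Her sections will be less handsome, with mild dorsoventral flattening, some drying and small voids, but this should not compromise a 150 µm map. Delicate histology would need its own trial.

Since the size of the benefit is only roughly known, she should run a few heated and snap-frozen brains side by side. Separately for the pallidum and the caudate-putamen, she should compute fragment intensity over parent intensity, using dynorphin A(2–8) over dynorphin A(1–8). If the parent climbs while the fragment drops, she has preserved peptide rather than merely gained sensitivity. Whether a colder freezing bath would narrow the gap is unsettled, and she could test it in the same pilot.

Her existing images remain usable for abundant peptides, provided she reports those ratios and withdraws the claim that dark regions lack peptide.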